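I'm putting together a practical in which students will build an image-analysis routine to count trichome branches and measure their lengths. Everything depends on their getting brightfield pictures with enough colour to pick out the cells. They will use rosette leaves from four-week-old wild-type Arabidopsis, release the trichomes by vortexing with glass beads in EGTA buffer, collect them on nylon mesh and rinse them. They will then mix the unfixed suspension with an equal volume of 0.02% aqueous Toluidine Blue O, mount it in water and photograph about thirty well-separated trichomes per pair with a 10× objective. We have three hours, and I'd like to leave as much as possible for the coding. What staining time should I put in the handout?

Your trichomes leave the leaf as thick-walled cells, covered by cuticle and broken or exposed at the base. EGTA loosens their attachment by removing calcium from pectin. That may release some pectin, but I would expect plenty of charged wall material to remain for the dye to bind. Rinsing on the mesh should remove enough buffer that salts offer little competition.

Mixing then gives 0.01% Toluidine Blue, a reasonable strength for exposed plant walls. The absence of fixation doesn't concern me, because wall staining doesn't require it. Access matters more. A thin section colours within a minute or so because its walls are cut open, whereas an intact cuticle resists this water-soluble dye. Here it will probably enter through the base and any scuffs made by the beads, then spread towards the branches.

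A very short stain could therefore give blue stalks with pale tips. That would be particularly awkward for your exercise, since a colour threshold would shorten branches or miss them altogether. Overstaining is less troublesome, because students need a solid silhouette and no internal detail.

On the slide, mounting in water dilutes the free dye and improves the background. Some bound dye may leach out, but probably little during the time needed for thirty photographs. Trichomes will also settle while staining, which is convenient because students can pipette them from the bottom of the tube with little blue liquid.

I would put ten minutes at room temperature in the handout, and have students set up their microscopes meanwhile. Before printing it, run one preparation exactly as written and confirm that a simple threshold captures the branches right to their tips. I am fairly confident of visible colour by then, but only moderately sure it will be even, since I cannot judge how permeable your bead treatment leaves the cuticle. That timing should still leave most of the session free for writing the code.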